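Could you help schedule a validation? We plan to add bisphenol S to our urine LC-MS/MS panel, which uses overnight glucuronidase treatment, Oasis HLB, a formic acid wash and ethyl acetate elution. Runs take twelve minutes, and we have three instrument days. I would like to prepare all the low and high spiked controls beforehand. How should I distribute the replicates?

Your schedule assumes that a newcomer will follow the established targets through enrichment. Anything that partitions differently can end up in the bin instead. In flies lacking parkin, isolating mitochondria hides most of a damage marker, probably because the damaged organelles enter discarded fractions.

Bisphenol S is similarly vulnerable on your cartridge. Your low controls could disappear into noise, wasting all three days however you replicate.

With an acidic wash and ethyl acetate, HLB recovers it much less well than Bond Elut Plexa, although polar neutrals can show the opposite preference. Spend day one comparing both across your whole panel, with pooled-urine blanks, triplicate pre- and post-extraction spikes, and solvent standards, using labeled bisphenol S because urine usually contains the unlabeled compound. Choose the sorbent, then set spike levels using recovery (pre/post area) multiplied by matrix factor (post/solvent area). Only then prepare controls and split them across the remaining days.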